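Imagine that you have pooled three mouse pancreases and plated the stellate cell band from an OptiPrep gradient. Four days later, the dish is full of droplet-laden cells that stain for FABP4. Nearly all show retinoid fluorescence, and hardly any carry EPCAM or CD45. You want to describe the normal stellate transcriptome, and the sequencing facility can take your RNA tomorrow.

Hold that shipment. Something like a third of your dish could be mesothelium from the pancreatic surface, which slips through every check you performed. The proportion is poorly established, so find your own. Stain a sister well for GPM6A to count mesothelium and SCA1 to count fibroblasts, dividing each by all nuclei. Confirm by qPCR, where Msln and Upk1b report mesothelium and Dpt reports fibroblasts. If you have a mixture, collect retinoid-positive, F4/80-negative cells that also carry SCA1, and repeat both tests. It is the SCA1 requirement that separates the two populations.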